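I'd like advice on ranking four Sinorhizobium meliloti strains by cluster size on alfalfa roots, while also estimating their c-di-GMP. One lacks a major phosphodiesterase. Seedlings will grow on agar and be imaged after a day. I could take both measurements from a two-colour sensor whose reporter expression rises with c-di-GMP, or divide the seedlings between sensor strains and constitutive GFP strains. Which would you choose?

In the first design, everything you know about shape comes from cells with an active probe inside. Probes can remodel living structures without killing anything, and the images alone won't tell you. The stain SiR-actin, for instance, can make human cells bulge while they still divide on schedule, probably because it stabilises the filaments it labels.

Your vulnerable structure is the cluster, and your heaviest probe exposure should be in the phosphodiesterase mutant, which degrades less c-di-GMP. In squid, a sensor that works in culture can loosen the aggregates of a high-c-di-GMP symbiont, probably through excessive expression. That is only grounds for suspicion on roots, but if it happens, your best cluster former could come last, and its signal would come from abnormal cells.

So divide the seedlings. Match doses and imaging times, put most plants in the GFP groups, and build your ranking entirely from those. Starting with that mutant, ask whether each sensor version makes clusters as large, numerous and compact as its GFP partner. Accept its c-di-GMP ratio only if it does. If the two differ, a constitutive mCherry version should reveal which construct is misleading you.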